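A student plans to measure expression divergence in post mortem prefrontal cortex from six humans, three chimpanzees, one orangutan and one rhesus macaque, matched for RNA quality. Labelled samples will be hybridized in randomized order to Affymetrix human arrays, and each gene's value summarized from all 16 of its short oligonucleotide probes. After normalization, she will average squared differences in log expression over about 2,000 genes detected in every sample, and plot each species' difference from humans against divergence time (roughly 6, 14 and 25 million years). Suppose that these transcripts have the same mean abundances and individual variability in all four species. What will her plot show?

An array signal depends on both transcript abundance and how well the transcript pairs with its probes. These probes are 25 bases long and match human sequence, so even one mismatch can appreciably weaken binding.

Are mismatches common enough to matter? Taking rough sequence differences of 1% for chimpanzee, 3% for orangutan and 5% for macaque, about 20%, 50% and 70% of probes will contain at least one. That is roughly four, eight and eleven of each gene's 16 probes, too many for summarization to discard as outliers. Normalization removes the overall dimming, but genes lose different amounts of signal, and squaring turns these residual shifts into positive divergence. Requiring detection in every sample removes only the worst cases, while matched RNA quality and randomization leave mismatches untouched.

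With identical true abundances, the ideal plot would show only a noise floor. If she compares species means, that floor will also be higher for the single orangutan and macaque than for the three chimpanzees. Measuring real divergence would require probes whose targets are identical in all four species, along with allowance for unequal sample sizes.

As planned, her plot will rise with divergence time, with chimpanzee lowest, orangutan intermediate and macaque highest. It may look convincingly like an expression clock, even though expression has not diverged at all.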